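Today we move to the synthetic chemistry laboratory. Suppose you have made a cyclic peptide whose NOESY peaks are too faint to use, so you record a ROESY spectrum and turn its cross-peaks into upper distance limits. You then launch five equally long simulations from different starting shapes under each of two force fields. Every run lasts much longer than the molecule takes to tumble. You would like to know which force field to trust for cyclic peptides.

You may be tempted to grade all ten runs and compare five against five. But think about what the spectrometer saw. In the rotating frame, too, rapidly exchanging shapes contribute to one peak, and the close contacts dominate. A run that stays open can look terrible alone while being a perfectly reasonable part of the mixture.

So build the mixture first. For each proton pair, average r^−6 over the analyzed frames of all five runs, then raise the result to the power −1/6. Subtract the limit, replace negative values with zero, and average over every restraint. You now have one number per force field. See whether their order survives removing each run in turn.

Now look at your worst offenders. Do they all involve one side chain? Go back to the spectrum, because a wrong assignment can pick your winner. If a correction is warranted, rescore both force fields and show both outcomes.

Have you ranked them for cyclic peptides? Not yet, because the next ring might reverse the order, and J-couplings might disagree with distances. You need many peptides, several observables and a mixed-effects model, with a fixed force-field effect and a random peptide effect.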